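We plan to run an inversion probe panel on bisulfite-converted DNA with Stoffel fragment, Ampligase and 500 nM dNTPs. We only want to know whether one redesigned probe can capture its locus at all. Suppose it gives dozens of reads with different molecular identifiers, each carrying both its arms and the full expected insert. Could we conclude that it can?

**Best answer:** Most people would worry about PCR duplicates, but different identifiers mark separate captures.

What catches my eye is a synthesis step supplied at one fairly high level. Driving a reaction harder can divert it into by-products, which misleads you whenever your conclusion rests on how much product is missing. In this capture, 500 nM dNTPs can give fewer inserts than 5–50 nM, whatever Km implies. Reports are mixed, so people optimising a panel should check, starting low with 16 hours near 50 °C and judging insert fraction and coverage. Even then, half an unbalanced panel may be unusable.

Your conclusion, however, rests on molecules that are present. The nucleotide level might reduce their number, but lost yield cannot create correct inserts between the correct arms. Run it as planned, and if those reads appear, conclude that the probe captures its locus.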